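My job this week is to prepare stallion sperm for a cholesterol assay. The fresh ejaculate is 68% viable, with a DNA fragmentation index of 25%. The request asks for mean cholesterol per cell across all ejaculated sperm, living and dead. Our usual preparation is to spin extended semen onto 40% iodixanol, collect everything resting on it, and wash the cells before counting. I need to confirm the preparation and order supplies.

A hasty decision to clean up this sample would give me a cholesterol value for the wrong population. The fragmentation figure caught my eye because dead and fragmented stallion sperm float on 40% iodixanol alongside intact ones. That is a problem when someone wants only the good cells. For such a job, I would suspend the semen at 30%, between 40% and 20% layers, and keep the 20%/30% interface.

This request covers all ejaculated sperm, however, so the damaged cells belong in the sample. Selection could throw away half or more of the population I am supposed to describe. A cushion that stops nearly everything is just what I need.

I'll use our usual preparation. I will spin onto 40%, collect the entire band, wash it, and count the final suspension so that I can divide cholesterol by cell number. As always, I'll check recovery by multiplying collected volume by concentration and dividing by the number loaded. The normal supply order will do.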